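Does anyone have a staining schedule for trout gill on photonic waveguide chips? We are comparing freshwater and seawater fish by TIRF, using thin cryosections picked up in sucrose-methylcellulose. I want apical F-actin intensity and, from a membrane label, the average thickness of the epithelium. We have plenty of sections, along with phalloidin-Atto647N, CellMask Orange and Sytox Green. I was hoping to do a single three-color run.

Give actin and membranes their own chips, using neighboring sections and separate solutions. When phalloidin and CellMask share a section, dense bright spots of actin label appear on the waveguide, right where excitation is strongest, and can inflate your readings. The pairing is responsible: phalloidin alone does not do it, and the Atto565 conjugate suffers too.

1. Remove the pickup solution with three 10-minute PBS washes at 37 °C, since residue masks binding sites.
2. Apply either phalloidin at about 1:100 or CellMask at 1:2,000 in PBS for 15 minutes at room temperature. Wash twice for 5 minutes.
3. Add Sytox Green at 1:500 to both for 10 minutes, wash twice and mount. Use the nuclei to match regions.
4. Membrane dye sticks to the chip itself, so bleach through the waveguide until the background beside the gill stops falling, then record membranes.

This suits thickness and intensity comparisons, but not fine colocalization. Evidence for the artifact is limited, and you can test it by imaging phalloidin with and without CellMask at identical settings.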